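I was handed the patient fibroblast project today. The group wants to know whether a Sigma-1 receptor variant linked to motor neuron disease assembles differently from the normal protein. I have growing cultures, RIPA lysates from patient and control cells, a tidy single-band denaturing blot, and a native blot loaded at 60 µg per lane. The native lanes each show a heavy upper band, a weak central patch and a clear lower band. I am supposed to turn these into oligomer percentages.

Before I draw any boxes, I need to know which signals are receptor. The upper band is tempting to read as a large complex, but with this much RIPA lysate it is probably background. The denaturing blot cannot vouch for it, because native samples offer the antibody different epitopes and complexes. Including it would raise every percentage and could make patient and control look alike.

My priority is therefore a receptor knockout, ideally in the control fibroblasts, run beside the parental cells on one native gel. I will discard any region that survives the knockout. I cannot skip this, since the pattern I expect is known from only one cell line, antibody and buffer system.

I will run about 25 µg as well as 60 µg. The upper band should fade with less protein, but real bands fade too, so that is only supporting evidence. I may need 60 µg to see the central patch, and I will use it only if the regions stay apart.

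Next I will treat living control cells with the antagonist BD-1047 at 2 µM for three hours and look for signal moving from the lower band into the centre. If everything agrees, I can label the upper band non-specific, the centre oligomers (O), and the lower band protomers (P), possibly including dimers. For now those labels stay in pencil.

For each lane I will calculate O/(O+P) and P/(O+P). The upper band enters neither sum. I will not divide by the denaturing signal, since antibody reactivity seems to differ between formats.

If the group also wants agonist responses, an agonist alone may show little, as RIPA with 0.1% SDS leaves mostly protomer. I would titrate it against a low, oligomer-stabilising antagonist dose, compare with antagonist alone, include PRE-084 as a positive control, and confirm functionally.

My report must say that these percentages describe extracted receptor and give neither subunit counts nor proportions inside fibroblasts.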